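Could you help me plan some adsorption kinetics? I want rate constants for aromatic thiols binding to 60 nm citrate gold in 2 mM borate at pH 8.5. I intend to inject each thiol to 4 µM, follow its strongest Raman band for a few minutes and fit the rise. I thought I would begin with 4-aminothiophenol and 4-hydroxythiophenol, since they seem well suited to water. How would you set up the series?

A quick fit would report a mixture of binding, clumping and settling as an adsorption rate. Polar as they are, both of your thiols rapidly precipitate this gold, and aggregation itself changes Raman intensity. Methoxy, another electron donor, also aggregates it. Choose para groups by Hammett σp, since freshly coated particles remain dispersed above approximately −0.2. Favour high values, then pick those with a clean band to follow, watching the 539 nm absorbance alongside. Build your series from nitro, cyano and trifluoromethyl, beginning with nitro at 1336 cm⁻¹.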